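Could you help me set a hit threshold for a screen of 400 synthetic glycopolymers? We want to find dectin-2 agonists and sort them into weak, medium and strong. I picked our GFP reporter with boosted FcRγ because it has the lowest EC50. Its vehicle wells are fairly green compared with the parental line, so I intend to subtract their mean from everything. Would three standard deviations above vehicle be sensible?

Your vehicle wells are probably already stimulated by the culture's own glycans, so check before fixing a threshold. Keep cells for 48 hours in 25 mM mannose, with galactose and plain-medium controls, mock-stimulate for 16 hours and measure GFP. A mannose-specific drop, with dectin-1 responses intact, supports this explanation, which so far rests on one line.

Then reconsider your reporter. Brighter cells with a lower EC50 can convey less about dose, and subtraction cannot remove their scatter. Titrate boosted and unboosted cells, and screen with whichever has greater channel capacity, the dose–GFP mutual information maximized over dose probabilities.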